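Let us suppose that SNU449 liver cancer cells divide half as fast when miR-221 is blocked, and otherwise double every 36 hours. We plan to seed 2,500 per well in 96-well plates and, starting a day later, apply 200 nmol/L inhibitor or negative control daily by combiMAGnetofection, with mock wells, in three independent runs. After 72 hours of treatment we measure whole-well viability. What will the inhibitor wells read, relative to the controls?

In 72 hours the controls double twice, increasing fourfold, while blocked cells, now doubling every 72 hours, increase twofold. Growth before treatment is shared and cancels. We might wonder whether untransfected cells could hide this difference, but three daily rounds of magnetofection with a small oligonucleotide at 200 nmol/L should reach most cells in an adherent culture. Even if a fifth escaped entirely, growth would be 0.8 × 2 + 0.2 × 4, or 2.4-fold, giving 60% of control. Hiding the effect would require delivery to fail in most cells. We therefore expect the inhibitor wells to read roughly half as much as the negative-control and mock wells, or slightly more.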